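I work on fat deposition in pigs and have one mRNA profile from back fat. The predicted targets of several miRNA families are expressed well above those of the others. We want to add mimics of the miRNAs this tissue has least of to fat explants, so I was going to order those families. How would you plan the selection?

Measure the miRNAs before buying mimics. Within one profile, lowered targets suggest abundance, but raised targets do not mark miRNAs as any scarcer than unshifted targets do. Raised sets often have long, GC-poor 3′UTRs and may stand out because of the genes themselves.

Set aside families whose targets test low against all expressed predicted targets. Pool the raised and unshifted families as equal candidates, then choose by RT-PCR. The evidence comes from mice and humans, so compare those two groups in your measurements to check that it holds in pigs.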